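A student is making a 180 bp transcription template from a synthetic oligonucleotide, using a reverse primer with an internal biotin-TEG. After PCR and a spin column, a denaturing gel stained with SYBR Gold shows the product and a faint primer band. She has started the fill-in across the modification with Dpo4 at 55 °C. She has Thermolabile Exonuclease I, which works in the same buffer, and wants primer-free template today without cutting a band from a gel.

**1. Can she add the exonuclease straight to the finished reaction?**

She should not. Dpo4 is still active at 37 °C, where leftover primers can pair through short matches that were unstable at 55 °C. It can extend them into double-stranded dimers, which Exonuclease I cannot digest. Digestion may not win that race, so direct addition is appropriate only when primers are undetectable.

**2. What should she do instead?**

She should column-purify immediately after the fill-in to remove polymerase and dNTPs, then add ThermoPol buffer to 1X. Next, she adds 0.5 µl of exonuclease per 100 µl and incubates for 4 minutes at 37 °C. The tube waits on ice until the block reaches 80 °C, then is heated for 1 minute. She finishes with another column, washing twice and eluting in 10 mM Tris-HCl, pH 8.0.

**3. How will she know it worked?**

The evidence for this remedy is only qualitative, so she should compare undigested and digested samples on native and denaturing gels. Only full-length template should remain. A new band between primer and template suggests dimers and calls for gel purification.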